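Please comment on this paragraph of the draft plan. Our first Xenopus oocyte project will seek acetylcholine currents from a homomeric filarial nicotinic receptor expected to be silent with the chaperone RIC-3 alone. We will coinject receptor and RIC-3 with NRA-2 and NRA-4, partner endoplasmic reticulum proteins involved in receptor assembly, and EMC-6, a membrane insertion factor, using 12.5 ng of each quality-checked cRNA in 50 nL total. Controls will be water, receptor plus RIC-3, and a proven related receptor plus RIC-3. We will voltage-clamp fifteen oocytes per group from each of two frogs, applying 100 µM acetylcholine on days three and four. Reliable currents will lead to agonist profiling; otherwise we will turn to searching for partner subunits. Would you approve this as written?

Let's see what happens to the five RNAs once they are inside an oocyte. Together they make 62.5 ng in 50 nL, which is a substantial load but a workable one. They may compete for translation, though that alone seems unlikely to abolish expression. Degraded RNA is covered by your quality checks, and the proven receptor will expose poor oocytes or a faulty rig.

The new subunits then enter the endoplasmic reticulum, where EMC-6 may help insertion and RIC-3 may help folding and assembly. The draft assumes that NRA-2 and NRA-4 push in the same direction. But being involved in assembly doesn't necessarily mean increasing export. As I know them, these are relatives of nicalin and NOMO, which form a complex that helps control which channel assemblies reach the surface. Supplying both partners could reconstitute a checkpoint, and a reluctant homomer is just what it might retain. Either protein alone, or EMC-6, could help while the complete mixture stays silent.

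Any pentamers that escape should respond to 100 µM acetylcholine, and three to four days is a reasonable first window, although weak expression may build slowly. Thirty oocytes per group should reveal a reproducible response, but more oocytes would do nothing about retention.

So what would a blank tell us? Water would be silent, receptor plus RIC-3 would be silent as expected, and the positive control would work, having never encountered the three added proteins. Everything would look in order, and you would start hunting for subunits that the receptor might not need. I can't say that inhibition is more likely than not, but I'm fairly confident that one mixture can't support that decision, and separating its components requires no new reagents.

I'd approve it after this revision. Keep the full mixture, and add groups receiving receptor plus RIC-3 with EMC-6 alone, NRA-2 alone and NRA-4 alone, at the same dose per RNA and from the same frogs. Profile agonists with whichever works best, and turn to partner subunits only if all remain silent.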